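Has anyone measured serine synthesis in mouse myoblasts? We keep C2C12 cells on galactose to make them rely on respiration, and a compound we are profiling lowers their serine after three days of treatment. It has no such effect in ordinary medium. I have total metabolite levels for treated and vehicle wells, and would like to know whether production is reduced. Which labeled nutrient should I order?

**Best answer:** Order [U-¹³C₆]glucose, even though your cells live on galactose. Galactose enters glycolysis sluggishly, and glutamine barely labels the precursor, 3-phosphoglycerate.

After the three days, pipette a little concentrated tracer straight into each well, leaving the medium in place. Quench 10–30 minutes later. That is enough to label the precursor, yet brief enough for an established block to remain visible.

Look for comparable, substantial M+3 fractions in 3-phosphoglycerate, with smaller ones in phosphoserine and serine after treatment. This approach is not widely tested, so see whether your unpulsed metabolite levels agree.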